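How inactive is a component that is meant to be doing nothing? Bacteria used to build mutant libraries carry an enzyme that moves a piece of DNA around, kept repressed until needed. With a hyperactive version, the culture can fail before induction, probably because traces of enzyme escape repression and cause cumulative damage.

Similarly, a plant receptor altered to recognise an agrochemical can still be triggered by high doses of its former hormone, probably through surviving affinity. Two supposedly independent switches then interfere. In both cases, engineering appears to leave a residue of function large enough to change the outcome.

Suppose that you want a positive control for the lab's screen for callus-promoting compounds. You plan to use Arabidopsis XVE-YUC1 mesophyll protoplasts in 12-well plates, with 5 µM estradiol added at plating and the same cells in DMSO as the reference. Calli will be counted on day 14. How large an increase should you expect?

The reference relies on an engineered switch staying shut. As with the bacterial enzyme, a trace of YUC1 can be effective, and as with the receptor, dose determines what you see. In this system the leak can increase callus, whereas 5 µM can forfeit the gain. You may see no increase, or a drop, and wrongly reject a working assay. Establish the control against wild type first.

1. Isolate wild-type and transgenic protoplasts together, and plate at equal density.
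2. Leave one well of each untreated. Give others vehicle or 0.1, 1 or 5 µM estradiol, all in 0.1% DMSO.
3. Treat one series at plating and another just before division, about day 4, which may respond better.
4. Over three isolations, compare genotypes within every treatment, including untreated and vehicle, correcting for multiple tests.
5. Adopt the condition that most reliably beats its wild-type partner, even if it contains no estradiol.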